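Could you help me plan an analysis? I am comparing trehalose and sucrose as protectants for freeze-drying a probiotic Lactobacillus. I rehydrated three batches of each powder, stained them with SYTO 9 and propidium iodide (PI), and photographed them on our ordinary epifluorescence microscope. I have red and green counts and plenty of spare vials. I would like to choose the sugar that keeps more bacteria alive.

Equating green with alive could overstate survival and even favour the wrong sugar. Injured bacteria that appear to have lost their nucleic acids take up no PI stain, yet retain SYTO 9 around their margins, where PI does not compete it away. Your microscope would show these rings as normal green cells, and one formulation might produce more of them.

For now, read each green proportion as the most that could have survived among the cells photographed, and each red proportion as the least that were damaged.

Next, examine the green population by structured illumination, using both powders plus fresh and killed cultures. The ring observations come largely from one ethanol-treated staphylococcal strain, with mixed findings elsewhere, so this tests whether they apply to you.

With the channels split, count solid green PI-free cells (I), red-cored cells (R) and hollow green cells (H). Compare I/(I+R+H) between sugars, measuring H separately for each. Note any red halos around green cores, since widespread extracellular staining would overturn the bounds above.

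Finally, plate both powders before choosing, because a sealed membrane does not guarantee growth.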